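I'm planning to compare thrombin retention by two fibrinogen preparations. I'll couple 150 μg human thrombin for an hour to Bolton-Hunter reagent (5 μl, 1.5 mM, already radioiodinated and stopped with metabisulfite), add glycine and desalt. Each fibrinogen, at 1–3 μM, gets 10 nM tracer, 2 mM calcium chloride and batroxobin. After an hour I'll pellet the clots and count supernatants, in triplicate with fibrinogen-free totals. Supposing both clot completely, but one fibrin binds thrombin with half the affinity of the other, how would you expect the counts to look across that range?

If this experiment gave a misleading answer despite tight triplicates and sensible totals, the first place to look would be the labelling. Totals show that radioactivity is present, but not that the molecules carrying it can bind fibrin. Bolton-Hunter reagent acylates lysines, and thrombin's fibrin-binding exosites contain several. Damaged tracer would remain in both supernatants and compress the difference.

The quantities limit that danger. There are about 4 nmol of thrombin and at most 7.5 nmol of reagent, some of which will hydrolyse. Most labelled molecules should therefore carry only one or two groups, spread among roughly twenty lysines, and not every exosite hit will abolish binding. Some weakening is plausible, but hiding a twofold affinity difference would require most of the tracer to be disabled. Even a quarter being inert would preserve three quarters of the gap.

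Adsorption is another possibility, since 10 nM thrombin could stick to tubes more readily in the fibrinogen-free totals. This would understate binding in both preparations without reversing their order, and low-binding tubes with carrier should keep it small.

Because fibrin greatly exceeds tracer, the fraction left in solution is approximately Kd/(Kd + S), where S is the concentration of binding sites. As a rough illustration, take one site per fibrin molecule and dissociation constants of 2 and 4 μM. At 1, 2 and 3 μM fibrinogen, the stronger binder leaves about 67%, 50% and 40% of the counts in the supernatant, while the weaker leaves 80%, 67% and 57%.

Supernatant counts should therefore fall as fibrinogen rises for both preparations, with the weaker binder consistently higher by roughly 10–17% of the total. It should need about twice as much fibrin for the same retention, so the twofold difference will appear in the bound-to-free ratio rather than in the raw counts.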